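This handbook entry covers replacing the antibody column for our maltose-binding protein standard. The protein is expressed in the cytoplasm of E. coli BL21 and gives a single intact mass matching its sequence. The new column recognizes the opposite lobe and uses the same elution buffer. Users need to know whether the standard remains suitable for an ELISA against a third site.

1. Check whether the antigen carries varied glycans. On proteins such as HIV-1 Env, a column can favor certain glycoforms and thereby shift binding at distant epitopes, despite normal folding. This standard is unglycosylated and uniform, so there are no glycoforms to select.
2. Switch columns as planned, because a parallel purification with full epitope mapping would add little.
3. Confirm purity by SDS-PAGE and size exclusion, since contaminants and aggregates distort concentration estimates.
4. Run the usual ELISA standard curve to confirm activity, and release the lot if it passes.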